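An assay adjusted to a strong signal can turn "less" into "none". Yeast researchers meet this when they follow the damage-response protein Chk1, which moves more slowly through a gel once phosphorylated. In some mutants so little is modified that the slow band is invisible, although enrichment and a phosphate-specific antibody reveal a response.

Immunologists meet it with the protein LRRK2. A stain that lights up human immune cells may fail to distinguish ordinary mouse cells from those lacking the gene. The mice make the protein, but probably too little to clear the background.

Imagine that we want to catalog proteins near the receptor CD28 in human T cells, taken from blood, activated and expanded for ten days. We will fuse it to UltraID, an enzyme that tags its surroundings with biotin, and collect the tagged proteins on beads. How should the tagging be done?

The familiar recipe, 50 µM biotin for 10 minutes, was made for cell lines. Our T cells occupy the position of the faint mutant or the mouse cells: with that recipe they can show nothing, and a crowded neighborhood would appear deserted. The resemblance is one of measurement only. T cells may divert biotin to their own enzymes, though this is unproven.

Here we can strengthen the response simply by supplying more material and time. Begin with 500 µM biotin for 16 hours, or about 2 hours when following changes, treating these as working values from limited evidence. Keep the normal biotin-containing medium, because deprivation reportedly stresses T cells. Use cultures without added biotin, and UltraID fused to an inert protein, to define background. Then wash thoroughly before lysis so that leftover biotin cannot occupy the beads.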